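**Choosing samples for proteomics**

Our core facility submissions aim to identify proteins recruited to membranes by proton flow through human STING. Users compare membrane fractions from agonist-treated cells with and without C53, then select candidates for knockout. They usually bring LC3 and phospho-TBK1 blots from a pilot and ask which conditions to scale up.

1. Check when C53 was added. Given with agonist, it can trap STING before the Golgi while TBK1 still signals. The blot looks convincing, but your candidates could reflect failed transport.
2. Stain STING and GM130 every 30 minutes from 0 to 120 minutes after agonist alone. Calculate Golgi-overlapping over total STING intensity per cell, because arrival varies with cells and agonist.
3. Add C53 when that ratio peaks, before LC3 puncta appear, and leave it on. This matters most, since earlier dosing can obstruct transport and late dosing cannot undo lipidation.
4. Harvest at two hours, with agonist-only, C53-only and co-addition controls to reveal drug and timing effects.
5. Verify Golgi entry and exit by confocal imaging. Examine co-addition too, because not every lab sees trapping.
6. Confirm that lyso-pHluorin puncta are suppressed, which indicates channel block.
7. Scale up the delayed condition once it passes these checks. Treat hits as provisional, since C53 may have other effects.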